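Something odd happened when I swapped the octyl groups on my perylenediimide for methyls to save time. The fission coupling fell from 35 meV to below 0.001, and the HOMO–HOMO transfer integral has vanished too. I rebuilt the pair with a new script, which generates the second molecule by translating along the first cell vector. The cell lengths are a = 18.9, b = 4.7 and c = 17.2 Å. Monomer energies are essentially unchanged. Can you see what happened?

Your script is almost certainly translating along the wrong axis. The 4.7 Å b axis is the stacking direction, consistent with perylene planes about 3.4 Å apart and slipped by roughly 3.2 Å. Translating along a puts the second molecule 18.9 Å away. Orbital overlap falls exponentially with distance, so both the transfer integral and the fission coupling vanish while the monomer energies stay the same.

To confirm, measure the distance between the core centroids in the old and new dimers. I'd expect 4.7 and 18.9 Å. Then rebuild using the b vector, which is index 1 in Python. For a nonorthogonal cell, the safest way is to add one to the fractional y coordinates before converting to Cartesians.

The methyl swap itself is a sound shortcut for energies, because the HOMO and LUMO have nodes at the imide nitrogens. Keep the crystal coordinates of the core, retain the first carbon of each octyl, and replace the second with a hydrogen at 1.09 Å along the old bond. Don't optimise the pair, since a few tenths of an ångström of slip can change the coupling substantially. You should recover something close to 35 meV if the octyls sit clear of the neighbouring core.

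If the coupling comes back but is noticeably different, trim the original octyl dimer directly and run that. A result near 35 meV means the script is still building a different pair, so overlay the two. The original partner may have been related by inversion or another symmetry operation, which translation alone won't reproduce. If the directly trimmed pair also differs, methyl has probably removed chain contacts with the neighbour's π core, most likely when the slip is almost entirely along the long molecular axis. Keep at least ethyl in its crystal orientation and recheck against 35 meV.

For future structures, have the script apply all the symmetry operations and neighbouring cell translations, then keep unique pairs with core contacts under about 5 Å. Printing the centroid distance, plane separation and slips for each pair will catch this kind of mistake before you submit the job.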